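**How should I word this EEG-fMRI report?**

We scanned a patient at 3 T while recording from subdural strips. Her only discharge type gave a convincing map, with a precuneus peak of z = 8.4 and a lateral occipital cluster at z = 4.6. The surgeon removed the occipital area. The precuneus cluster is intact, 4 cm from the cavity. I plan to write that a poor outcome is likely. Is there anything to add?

**Best answer:** These maps are acquired around metal contacts that drain nearby signal, so the culprit region can emerge as a runner-up. Your occipital cluster could be one.

Write "indeterminate" instead, regardless of the 4 cm gap. Reserve "poor outcome likely" for cavities containing no significant cluster whatsoever. Patients like yours often do well, and lumping them in makes that warning much less trustworthy. That doesn't establish a good prognosis, either.

Evidence is scant and centres report conflicting results, so review how your own patients with this pattern fared.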